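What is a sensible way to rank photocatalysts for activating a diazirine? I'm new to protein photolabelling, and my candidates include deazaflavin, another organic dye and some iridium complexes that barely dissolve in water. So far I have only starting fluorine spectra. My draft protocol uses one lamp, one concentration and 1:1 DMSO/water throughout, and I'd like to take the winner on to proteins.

Keep the lamp and concentration fixed, but let the solvent vary. DMSO is a reactant for photoexcited deazaflavin: it becomes dimethyl sulfone, and the catalyst decays faster along the way. Identical DMSO-rich conditions would thus bias your ranking against it, just as plain buffer would penalise insoluble iridium.

Assay deazaflavin at 10 µM with 100 µM diazirine in pH 7.4 PBS, allowing only the 2% DMSO that your stocks bring. Assay hydrophobic iridium in your original mixture, and cross over the solvents wherever things dissolve. Run the other dye in both, since little is known about whether other oxidising catalysts share this weakness. If you want a single medium, choose PBS and obtain water-soluble iridium.

Every sealed sample needs 10 minutes of argon sparging before 450 nm irradiation, with time points at 1, 2, 5 and 15 minutes. Afterwards, integrate the diazirine fluorine peak against added 100 µM 4-(trifluoromethyl)benzoic acid. Calling that ratio R, and the dark control's R₀, report 100 × (1 − R/R₀) as percentage conversion.

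Favour results from the medium nearest your application, and confirm the winner on protein in aerated buffer.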